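If a signal disappears when you remove something, which part of that thing produced it? In rodent malaria parasites, a drug silences a reporter by releasing a two-part protein from DNA. The candidate activating part gets the credit, although the anchoring part, TetR, can drive expression by an unknown route. Wholesale removal cannot separate the contributions.

Exercise.

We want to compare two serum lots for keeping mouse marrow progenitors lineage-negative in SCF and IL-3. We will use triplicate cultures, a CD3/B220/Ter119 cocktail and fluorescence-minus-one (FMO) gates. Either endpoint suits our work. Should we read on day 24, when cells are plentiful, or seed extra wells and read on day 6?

Solution. An FMO removes antibodies wholesale, so their general stickiness, like TetR's activity, joins the specific signal. A serum favouring sticky cells would wrongly seem to induce lineage markers.

Choose day 6, and add CD11b and Gr-1 to the cocktail, since early differentiation is mostly myeloid. Mast cells can be absent then but dominant by day 24, and their nonspecific antibody binding creates a broad, dim population that FMO gates misclassify. For each serum, check the FMO against a full panel in which isotype controls replace the cocktail at matching fluorochrome and concentration. They should agree early on. If you must read late, pretreat every tube with heparin and Fc block, and take the boundary from the isotype tube.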